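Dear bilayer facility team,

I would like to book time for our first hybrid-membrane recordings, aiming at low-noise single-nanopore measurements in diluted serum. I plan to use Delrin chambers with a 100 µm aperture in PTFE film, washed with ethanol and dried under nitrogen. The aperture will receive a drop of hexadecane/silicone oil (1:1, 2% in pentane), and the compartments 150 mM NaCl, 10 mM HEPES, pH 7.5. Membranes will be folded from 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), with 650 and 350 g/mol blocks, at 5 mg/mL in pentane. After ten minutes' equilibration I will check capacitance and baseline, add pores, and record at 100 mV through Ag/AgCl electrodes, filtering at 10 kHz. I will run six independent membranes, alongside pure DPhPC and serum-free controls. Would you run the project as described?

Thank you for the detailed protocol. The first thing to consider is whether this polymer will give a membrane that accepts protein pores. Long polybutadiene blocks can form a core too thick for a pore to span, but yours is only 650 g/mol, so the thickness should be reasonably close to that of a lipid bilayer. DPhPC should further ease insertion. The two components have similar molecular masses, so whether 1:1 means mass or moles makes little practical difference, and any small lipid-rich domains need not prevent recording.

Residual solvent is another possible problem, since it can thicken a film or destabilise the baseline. Pentane evaporates quickly, but the oils stay behind as the rim against which the membrane seals. Does an oil that suits lipids also suit your blend? Principles alone cannot tell us. Limited experimental evidence suggests that this hybrid tends to leak when the pretreatment contains silicone oil and seals with hexadecane alone, whereas pure DPhPC accepts either. The size and cause of the leak are not established.

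As written, your protocol would probably give well-sealed DPhPC controls and hybrids that pass extra current before any pores or serum are added. Capacitance could look normal, and refolding would leave the same oil in place. With the problem recurring across six membranes, you could easily blame the polymer and abandon a usable blend.

We would run the project with one change. Start with a chamber and film free of silicone, and pretreat every aperture with a drop of 4% v/v hexadecane in pentane, allowing about two minutes to evaporate. In your baseline check, look for less than about 10 pA at 100 mV before adding pores.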